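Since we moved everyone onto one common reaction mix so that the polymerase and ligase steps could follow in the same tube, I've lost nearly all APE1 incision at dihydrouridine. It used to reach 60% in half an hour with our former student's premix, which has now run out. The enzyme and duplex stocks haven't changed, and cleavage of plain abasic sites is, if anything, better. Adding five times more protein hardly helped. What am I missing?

The new mix probably has too much magnesium and too high a pH. APE1 incision at dihydrouridine prefers about 0.1 to 0.5 mM Mg2+, pH 6.5 to 7 and low salt, whereas typical polymerase and ligase buffers favour abasic cleavage.

Try 20 mM HEPES pH 6.9, 25 mM KCl, 0.1 mM MgCl2, 1 mM DTT and 0.1 mg/mL BSA at your original enzyme concentration. Alongside it, raise magnesium to 5 mM and pH to 7.6 separately to see which matters. If incision stays poor, titrate magnesium up to 1 mM, since EDTA from your stocks can sequester it.

You can still use one tube. Incise first, then add pH 7.5 buffer, magnesium to 5 mM, ATP, dNTPs, polymerase and ligase. Hold the nucleotides back until then because they bind magnesium.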